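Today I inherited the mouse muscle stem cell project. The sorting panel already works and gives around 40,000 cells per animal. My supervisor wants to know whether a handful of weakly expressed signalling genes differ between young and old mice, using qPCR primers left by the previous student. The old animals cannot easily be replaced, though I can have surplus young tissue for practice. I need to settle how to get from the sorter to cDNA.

With transcripts this scarce, a little genomic DNA could supply much of my signal, so removing it comes first. It is tempting to pick whichever kit includes DNase. However, RNAqueous Micro's digest can leave DNA behind, and even digesting again may not finish the job. The gDNA Eliminator column in RNeasy Plus Micro removes nearly all of it unaided at low input, so I will start there. That advice rests on limited zebrafish work and does not mean columns always beat enzymes. I must check it in mouse cells.

I will sort directly into lysis buffer to protect the RNA and avoid pelleting losses. The cell limit is buffer volume divided by volume per sorted cell, which I need to measure. If it is 4.8 nL, then 350 µL takes about 73,000 cells. Above the limit, I would use more buffer.

With practice sorts of 40,000 cells, I will do about five extractions with the removal column and five without. Half of each eluate will get Heat&Run, a heat-labile DNase specific for double strands, which needs no cleanup.

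Then 2 ng of each RNA goes into qPCR without reverse transcription, next to no-template wells. I need reference-gene primers within one exon, so that they amplify genomic DNA. Those alone could give a reassuring blank while DNA is still present, so I will also target the B1 repeat, which is abundant in the mouse genome. For each assay separately, the fraction left is roughly 2^(Cq untreated − Cq treated).

If only B1 comes up weakly, I have traces and can choose whether to digest. If the gene comes up too, I will add the digest and test again. More cells or a different tissue will mean another pilot, because the column could saturate.

Finally, I will check yield and integrity by high-sensitivity capillary electrophoresis, hoping for a score of 8 or better. That mostly describes ribosomal RNA, so I will also compare the two ends of one transcript in oligo-dT-primed cDNA. Cq(5′) − Cq(3′) should be about one cycle or less, though this varies with the assay.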